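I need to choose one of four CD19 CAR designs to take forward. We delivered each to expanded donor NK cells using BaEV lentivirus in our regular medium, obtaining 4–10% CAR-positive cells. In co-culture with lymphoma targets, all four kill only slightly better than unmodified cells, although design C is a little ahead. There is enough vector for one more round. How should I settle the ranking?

Choosing C now could reward better delivery instead of better design. With at least nine cells in ten unmodified, natural killing swamps the CAR's contribution.

Spend the last round in medium brought to 3 cP with methylcellulose. Regular medium is too runny, and this change can lift CAR positivity about fivefold, more than you should expect from extra vector or commercial enhancers.

1. Calibrate 0.1–0.8% dilutions of a 3% stock (roughly 56 kDa) by capillary viscometry at 37°C. Each viscosity is 0.69 cP times the sample-to-water time ratio. Find 3 cP on a plot of log viscosity against concentration, since the benefit peaks there.
2. Expose 100,000 cells per 200 µL at that final viscosity, with 100 U/mL IL-2 and no enhancer. Include lower vector doses, and wash everything after 24 hours.
3. Stain on day nine, then equalise CAR-positive fractions using mock-treated cells from the same donor.
4. Rank killing above mock across several effector-to-target ratios.

Thickening appears to spare killing, but the evidence is modest. Check by including mock cells handled with and without polymer.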